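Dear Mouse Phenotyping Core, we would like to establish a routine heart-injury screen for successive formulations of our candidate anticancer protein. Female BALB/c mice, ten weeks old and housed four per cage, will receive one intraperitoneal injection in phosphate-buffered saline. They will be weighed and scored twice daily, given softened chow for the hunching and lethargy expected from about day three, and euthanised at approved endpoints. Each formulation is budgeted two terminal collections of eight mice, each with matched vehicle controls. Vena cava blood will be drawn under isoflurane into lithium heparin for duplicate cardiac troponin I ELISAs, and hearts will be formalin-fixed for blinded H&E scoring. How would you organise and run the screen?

I start with what happens after the injection. The protein probably reaches the circulation within hours, and any heart muscle cells it damages will begin leaking troponin. Mice clear troponin quickly, so a brief injury could produce a peak that has largely gone within roughly a day or two, though labs differ on whether troponin has fallen or is still clearly raised at 48 hours. Necrosis and inflammation usually take longer to become obvious on H&E. Alternatively, a protein that must enter cells and slowly disable them might cause no leak for several days.

That makes me wary of scheduling around the hunching on day three. It could reflect gut, liver or inflammatory toxicity, and it does not date any cardiac injury. Collecting only from visibly sick mice could miss the troponin peak, while guessing an early time could miss delayed damage. With just two collections, either mistake could make successive formulations look falsely safe.

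The collection itself worries me less. Vena cava sampling avoids the needle damage of cardiac puncture, and brief isoflurane exposure is shared by the controls. Heparin plasma is suitable for many troponin kits. Dehydration could raise troponin secondarily, but softened chow, twice-daily checks and humane endpoints limit that risk, and histology helps with interpretation. Mice reaching an endpoint early should contribute blood and hearts, recorded at their actual collection times.

I would make one addition before fixing the routine: a small, one-off time course with the formulation most likely to injure the heart, sampling troponin and histology at roughly 6, 24, 48, 72 and 96 hours, as endpoints allow, alongside vehicle controls. I would then place one collection of eight at the troponin peak and the other where lesions are clear but before substantial losses, running everything else as proposed. I am fairly confident that mistimed sampling is the main risk, although I cannot predict the right window from the clinical signs.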